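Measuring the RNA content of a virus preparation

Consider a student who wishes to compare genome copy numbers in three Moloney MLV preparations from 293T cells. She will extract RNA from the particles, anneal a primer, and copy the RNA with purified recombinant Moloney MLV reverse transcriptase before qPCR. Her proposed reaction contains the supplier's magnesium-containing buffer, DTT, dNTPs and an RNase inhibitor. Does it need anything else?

The standard mixture is sufficient. Millimolar ATP or CTP, together with the core stabilizer IP6, is needed when permeabilized Moloney MLV must efficiently copy its genome inside its own cores at 3.3 mM MgCl2. Here, extraction removes the cores, and free enzyme copies an added template without either supplement. The student should include the customary RNA standards and a control without reverse transcriptase to reveal contaminating DNA. She can then run the reaction as proposed and compare copy numbers across the three preparations.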